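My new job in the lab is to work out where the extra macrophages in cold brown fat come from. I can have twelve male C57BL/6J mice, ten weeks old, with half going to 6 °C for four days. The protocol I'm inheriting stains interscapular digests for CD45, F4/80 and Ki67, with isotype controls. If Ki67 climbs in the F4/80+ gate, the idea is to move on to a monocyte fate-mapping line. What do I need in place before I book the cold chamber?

In this tissue at day four, the newly abundant macrophages are not where most immune proliferation transcripts are found. Lipid-handling and interferon-responsive macrophages appear and residents decline, but those transcripts lie mainly in monocyte-derived and conventional type 1 dendritic cells. The monocyte-derived ones also expand and express Adgre1, the gene for F4/80. So I could get more macrophages and more Ki67 in my gate without having shown that a macrophage divides.

Those monocyte-derived dendritic cells are my likeliest source of the signal, although it isn't established that they display enough F4/80 protein to enter the gate. Cycling macrophages or their precursors could be responsible instead, if sequencing misses them or clusters them with dendritic cells. Either way I need identity before origin. My isotypes won't help, since they can't expose real staining of a cell I didn't mean to count. Fate mapping alone won't settle it either, because monocytes make both types.

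First, then, I'll do single-cell RNA sequencing. I'll recognise monocyte-derived dendritic cells by Cd209a, type 1 dendritic cells by high Irf8 and Naaa, resident macrophages by Folr2 and Mrc1, and lipid-handling macrophages by Trem2 and Gpnmb. Then I'll lay Adgre1, Birc5 and Mki67 over the clusters and assign cycling wherever the last two turn up.

Second, I'll extend the flow panel. I'll try CD64+ MerTK+ CD209a− for macrophages and adjust it as needed. For each mouse, I'll set the Ki67+ fraction of that subset beside the fraction for all F4/80+ cells. If the subset is much lower, other cells are inflating the pooled number.

Third, any sample with F4/80 as its only identity marker goes down as "F4/80+ myeloid cells", for both counts and cycling, and I won't use its Ki67 to explain macrophage expansion.

I'll book the chamber and the sequencing together, and leave the fate-mapping line until I know which cells I'm tracing.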